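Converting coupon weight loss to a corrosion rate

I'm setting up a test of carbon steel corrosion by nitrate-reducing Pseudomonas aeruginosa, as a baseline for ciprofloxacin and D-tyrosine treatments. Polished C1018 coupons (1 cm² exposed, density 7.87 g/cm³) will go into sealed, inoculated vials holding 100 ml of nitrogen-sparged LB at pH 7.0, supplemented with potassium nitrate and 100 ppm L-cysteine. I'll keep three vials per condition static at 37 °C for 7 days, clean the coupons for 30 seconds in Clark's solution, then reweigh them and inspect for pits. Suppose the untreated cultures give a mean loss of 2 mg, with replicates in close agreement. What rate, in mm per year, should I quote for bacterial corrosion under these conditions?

Let's turn the mass into a depth. Dividing 0.002 g by 7.87 g/cm³ and 1 cm² gives 2.54 µm in seven days, or about 0.13 mm per year. We then need to see whether anything undermines that figure.

Could something run out? We have dissolved 36 µmol of iron, releasing about 72 µmol of electrons, enough to reduce about 14 µmol of nitrate to nitrogen. Even 10 mM nitrate would supply 1,000 µmol, so the steel's demand is tiny. Growth on LB uses much more and could draw nitrate down within days, so the rate may vary through the week. That leaves our seven-day average valid, although we can't treat it as a forecast for a year.

Could the loss be mostly abiotic? Dissolving 2 mg of iron with oxygen takes about 18 µmol of O₂. Well-sparged medium holds roughly 1 µmol or less, and the cysteine and respiring cells compete for it, provided we flush the headspace too. Sterile, neutral, oxygen-free medium should remove roughly a few tenths of a milligram in a week. That would trim the bacterial share without changing its general size.

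Could cleaning account for it? Clark's solution is an inhibited acid. Even if it attacked bare steel at 10 mm per year, 30 seconds would remove less than 0.01 mg from our coupon, which is negligible beside 2 mg.

We should therefore quote about 0.13 mm per year, described as the seven-day average corrosion rate in untreated P. aeruginosa cultures under these conditions. That is a suitable baseline for the treatments. To state the strictly bacterial increment, we would subtract the loss from identically cleaned coupons in sterile medium, at 0.066 mm per year per milligram, and expect a modest correction. We report pit depths separately, because local penetration can be much faster than the average.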